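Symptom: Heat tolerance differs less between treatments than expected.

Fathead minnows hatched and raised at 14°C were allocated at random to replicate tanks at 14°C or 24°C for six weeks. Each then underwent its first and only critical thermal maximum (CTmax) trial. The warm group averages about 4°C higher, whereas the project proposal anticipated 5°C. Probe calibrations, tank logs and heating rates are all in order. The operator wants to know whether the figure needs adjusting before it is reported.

Possible cause: A response can look too small when the cold readings come from fish that were previously kept warm or heat tested while warm. Some tolerance can linger through a month of cold, lifting the cold value and narrowing the difference. This is a concern when individuals pass through both temperatures, even in balanced order, and possibly when stock comes from a warm holding room.

Diagnosis: That cause is absent. The cold minnows spent their whole lives at 14°C, and no fish had an earlier trial. There is no sequence effect to estimate and no reason to repeat the work with a longer cold period.

Action: Analyze this as a normal comparison of independent groups.

1. Fit `CTmax ~ temperature + log(mass) + (1 | tank)`.
2. Inspect the residuals, and allow a separate variance for each temperature if their spreads differ.
3. Report the temperature contrast and its confidence interval without further correction, giving the acclimation time and heating rate.

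Describe the result as an average response, since one reading per minnow cannot show individual plasticity.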